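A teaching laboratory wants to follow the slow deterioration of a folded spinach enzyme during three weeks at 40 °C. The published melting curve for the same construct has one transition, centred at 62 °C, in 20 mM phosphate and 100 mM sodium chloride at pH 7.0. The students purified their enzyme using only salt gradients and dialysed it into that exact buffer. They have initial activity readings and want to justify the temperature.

A melting curve traces the changing balance between folded and unfolded molecules. Their ratio is K = [unfolded]/[folded] = exp(−ΔG/RT). Since ΔG vanishes at the midpoint Tm, treating the enthalpy as constant gives ΔG = ΔH(1 − T/Tm). The unfolded share, K/(1 + K), becomes

f = 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]),

with kelvin temperatures and R = 8.314 J/mol/K.

This calculation misleads when an added detergent has moved Tm away from its published value. With the SARS-CoV-2 receptor-binding domain on a trimeric scaffold, 0.75% CHAPS appears to turn 49 °C into about 37 °C, making 25 °C the sensible hold. Other proteins respond differently, sometimes oppositely, so adding detergent calls for a fresh curve.

Here, no detergent was ever introduced, and both construct and buffer match the source. The published Tm can therefore be used directly. Inserting T = 313.15 K, Tm = 335.15 K and an illustrative ΔH of 300,000 J/mol gives about 0.05% unfolded. The students should proceed at 40 °C, comparing activity with frozen aliquots.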